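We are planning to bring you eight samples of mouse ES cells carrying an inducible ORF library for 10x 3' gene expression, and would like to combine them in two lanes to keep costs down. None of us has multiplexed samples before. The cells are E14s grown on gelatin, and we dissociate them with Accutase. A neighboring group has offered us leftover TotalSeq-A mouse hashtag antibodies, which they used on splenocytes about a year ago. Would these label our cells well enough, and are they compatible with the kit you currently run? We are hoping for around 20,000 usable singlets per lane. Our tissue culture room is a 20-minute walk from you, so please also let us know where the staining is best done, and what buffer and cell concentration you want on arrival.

I wouldn't rely on those hashtags. They recognize CD45 and MHC class I, which are absent or very low on mouse ES cells. Lipid-anchored oligos such as MULTI-seq are a better choice, ideally piloted first. TotalSeq-A uses poly(dT) capture, so it suits 3' chemistry with extra primers, but we should confirm the kit version before you order.

Run four samples per lane, splitting conditions across both. For 20,000 singlets, aim to recover about 25,000 cells, loading roughly 35,000 to 40,000 depending on the kit.

Label and wash in your own lab, keeping everything cold afterward, and bring the samples separately on ice for immediate pooling. Accutase is fine. Aim for at least 100 µl each at 1,500 cells/µl in PBS with 1% BSA, without EDTA, strained and over 90% viable.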